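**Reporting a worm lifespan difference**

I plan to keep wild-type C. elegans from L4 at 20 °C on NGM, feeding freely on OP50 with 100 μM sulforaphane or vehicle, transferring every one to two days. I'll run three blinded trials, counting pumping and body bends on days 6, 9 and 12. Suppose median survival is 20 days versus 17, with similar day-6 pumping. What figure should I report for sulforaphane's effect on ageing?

Report a three-day increase in median lifespan, from 17 to 20 days, or about 18%, for worms given 100 μM sulforaphane from L4 on live OP50 at 20 °C.

The percentage is the three-day gain divided by the control median. State which day you count as zero, since that changes the denominator. Give each trial's medians, deaths and censored animals, along with survival curves, a confidence interval and a log-rank test stratified by trial.

Sulforaphane has some antibacterial activity, so you might wonder whether the worms are simply eating less. With plentiful food, frequent transfers and similar day-6 pumping, substantial food restriction is unlikely. A subtler effect through the bacteria would change the explanation for the gain, but the treated worms would still have lived 18% longer under these conditions.

Call the figure a lifespan extension, because a median alone does not measure the rate of ageing. Report pumping and body bends separately. Better performance on days 9 and 12 would support slower functional decline as well.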